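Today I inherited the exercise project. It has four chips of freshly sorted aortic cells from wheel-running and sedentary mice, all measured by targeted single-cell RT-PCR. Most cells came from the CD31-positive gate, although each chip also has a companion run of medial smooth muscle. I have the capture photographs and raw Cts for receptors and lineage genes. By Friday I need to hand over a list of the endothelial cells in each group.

I should judge Myh11 by its strength relative to the medial cells. My instinct was to drop anything positive, but preamplification picks up traces, and every aortic endothelial cell might have some. I could end up with an empty list.

After keeping photographed singlets with Gapdh and Hprt, I'll plot Myh11 Ct for both populations. If the candidates sit together at much later cycles, I'll average the two medians and use that as my boundary, provided it lands in an obvious gap. Cdh5-positive cells stay if Myh11 comes up after it or never. Those at muscle strength go, and overlapping ones get labeled ambiguous. Any Ptprc still means exclusion.

I also need evidence independent of that boundary. My keepers should generally show Gpr116 and Eltd1, with little or no Lgr6 and Mrgprf. If both pairs are strong, I'll suspect a doublet.

This background is sparsely documented, and it could be transcription or carried-over RNA. I'll therefore tally losses in runners and controls, then see whether moving the boundary two cycles changes much.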